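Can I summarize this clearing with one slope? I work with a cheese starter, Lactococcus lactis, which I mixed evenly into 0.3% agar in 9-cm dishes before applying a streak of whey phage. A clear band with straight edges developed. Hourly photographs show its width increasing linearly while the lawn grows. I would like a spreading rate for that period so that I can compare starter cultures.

Your host, Lactococcus lactis, is nonmotile, and you distributed it throughout the agar from the start. The edge you see therefore moves because phage diffuse, infect neighboring cells and multiply. A slope is a suitable summary.

Straight, widening boundaries can mislead when phage cut into a front of chemotactic swimmers. There, killing leaves attractant uneaten, and the survivors steer toward it until the gap may close, often farther out than a small dish can show. Your cells cannot swim up a gradient, however soft the agar, so you have no need for oversized plates.

Measure the band perpendicular to the streak at several fixed positions, away from its ends. Average those widths for each photograph, regress width against time over the linear interval, and halve the slope to get the speed of one edge. Report the mean and spread across independent plates. Keep agar depth, temperature and starting cell density the same between cultures, and state the fitted interval, because clearing usually slows as the lawn stops growing.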